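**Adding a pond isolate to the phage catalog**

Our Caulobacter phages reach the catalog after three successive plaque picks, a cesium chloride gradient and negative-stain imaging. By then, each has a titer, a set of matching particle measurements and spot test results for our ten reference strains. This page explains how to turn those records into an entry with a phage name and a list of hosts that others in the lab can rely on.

Plaques, bands and micrographs do not reveal how many different genomes a tube holds. Two phages can share a shape and density and reappear together in individual plaques, leaving records that look just like those of a pure isolate. Steps 2 and 3 are therefore required before naming.

1. **Make a provisional entry.** Write "one morphotype, may contain several phages" and list the strains the stock cleared, because either member of a pair could be responsible.
2. **Sequence the lot used for spot tests.** Digest free DNA with nuclease before opening the particles, so that the reads represent packaged genomes.
3. **Assemble all clean reads de novo and read through every viral contig.** Choosing the best one would hide a companion. Count circular genomes having their own terminase, portal and capsid genes, then examine coverage and unmapped reads, since a rare member may assemble poorly. When one genome explains essentially all viral reads in a deep run, enter one phage within the detection limit and skip steps 4 and 5.
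4. **Track multiple genomes by PCR.** Use a specific primer pair for each, such as one in the large terminase gene, on lysates from several new plaques. This shows whether they separate. Propagate and resequence single-marker lysates, and catalog inseparable markers as co-occurring phages.
5. **Check the host.** Apply those primers to uninfected Caulobacter and annotate integrases, repressors and excisionases, because one genome could come from a resident prophage.
6. **Validate every listed strain.** Obtain plaques from dilutions or show a rising titer, as clearing alone does not prove reproduction. For mixtures, add genome-specific quantitative PCR against the inoculum to identify the member that grew.

The evidence behind this policy is limited and gives no failure rate or mechanism. The coverage, prophage and quantitative PCR checks are precautions, and sequencing tells you whether your own lot is affected.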